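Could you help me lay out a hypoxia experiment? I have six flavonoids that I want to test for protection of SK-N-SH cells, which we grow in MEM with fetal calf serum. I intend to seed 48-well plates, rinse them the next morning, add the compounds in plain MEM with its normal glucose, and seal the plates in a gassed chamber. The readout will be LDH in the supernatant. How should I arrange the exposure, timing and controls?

The usual approach is to dose in serum-free medium, as you propose, but that can remove most of the injury you need. With glucose present, hypoxic SK-N-SH cells in 10% serum release LDH from about 48 hours, while those without serum can remain largely unharmed through 72. The probable reason is that resting cells spend less ATP making protein. Your flavonoids could have almost nothing to protect against.

1. Begin with a pilot, since results on serum removal differ between labs. Seed at one density for four conditions: hypoxia and normoxia, each with and without 10% fetal calf serum.
2. Give the hypoxic plates deoxygenated medium and hold them under 95% N2/5% CO2. Read LDH at 24, 48 and 72 hours, arranging the plates so that early sampling does not reoxygenate later ones.
3. Give every condition its own cell-free blank and fully lysed wells, because serum contains LDH and affects growth. Calculate percent release as 100 × (sample − blank)/(lysed − blank), then subtract the matching normoxic percentage.
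4. Choose the medium from that difference. If it is larger with serum, keep 10% throughout the exposure. If it is clear and at least as large without serum, plain MEM is fine. If neither medium gives injury, check for oxygen leaks and review the exposure time and growth state.
5. Test the flavonoids against vehicle for 48 to 72 hours, with normoxic partners. Include 5 µg/mL cycloheximide as your positive control. In serum-fed SK-N-SH, it keeps LDH release at normoxic levels for 72 hours.
6. Measure protein synthesis for any hit before assigning it a specific mechanism. Ongoing translation promotes this injury, so expect compounds that slow it to protect, though the benefit can be partial and fade after 48 hours.

Plan on dosing in 10% serum, and change that only if your pilot supports plain MEM.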